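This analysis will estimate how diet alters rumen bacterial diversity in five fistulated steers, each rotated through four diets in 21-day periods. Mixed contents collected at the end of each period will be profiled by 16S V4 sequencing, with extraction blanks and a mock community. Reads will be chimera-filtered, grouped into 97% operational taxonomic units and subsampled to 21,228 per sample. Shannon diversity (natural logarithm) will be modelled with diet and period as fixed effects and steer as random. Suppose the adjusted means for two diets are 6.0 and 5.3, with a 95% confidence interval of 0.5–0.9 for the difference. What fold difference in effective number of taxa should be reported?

Exponentiating natural-log Shannon diversity gives the effective number of equally abundant taxa, so a difference on the Shannon scale becomes a ratio. The conversion comes from ecological surveys of countable, reasonably well-sampled organisms, and two of those assumptions deserve checking for rumen reads.

Rumen communities have a long tail of rare taxa, so finite sampling underestimates Shannon diversity, usually more in the richer community. However, your means correspond to about 403 and 200 effective taxa, against 21,228 reads per sample. With a few thousand underlying OTUs, the bias would be roughly 0.05–0.1, and much of it would cancel between diets. It would need to differ by a few tenths to change the interpretation, which is unlikely at this depth.

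Reads also aren't individuals, because 16S copy number and extraction efficiency vary among taxa. This makes the result a measure of 16S OTU diversity rather than a census of species. Both diets receive the same processing, the mock community checks for gross distortion, and nothing here suggests a diet-specific bias approaching 0.7.

Report a 2.0-fold difference, since exp(6.0 − 5.3) = 2.01, with a 95% confidence interval of about 1.6 to 2.5 from exp(0.5) and exp(0.9). Describe it as the ratio of adjusted geometric mean effective numbers of 97% OTUs, approximately 403 versus 200, at 21,228 reads per sample.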